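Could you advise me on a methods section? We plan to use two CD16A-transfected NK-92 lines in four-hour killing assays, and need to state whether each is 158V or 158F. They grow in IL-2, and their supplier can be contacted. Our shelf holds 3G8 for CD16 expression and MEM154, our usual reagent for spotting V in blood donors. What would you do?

I'd be careful about moving a yes-or-no test onto a new kind of sample. Every assay has a floor, and a sample that responds less strongly can sink to it while still having the property you seek. Embryonic neurons offer an example: one population ignores stripes of a guidance protein that repel its neighbours, yet collects on them at five times the dose.

Your donors would be the readily responding population, and your lines the apparently indifferent one. The error would run towards publishing a V line as F.

In fact, NK-92 cells can express V, stain convincingly with 3G8, and give very little with MEM154. They probably just have too little receptor compared with primary NK cells, although that explanation hasn't been tested directly. You can't infer F from weak staining, even with flawless donor typing.

Ask the supplier for verified construct sequences or, better, sequence amplified cDNA from both lines, spanning residues 48 and 158. Include a reaction without reverse transcriptase, plus parental cells, since they retain endogenous FCGR3A. In your methods, cite 3G8 for expression and sequence for the variant. Until you have it, write that residue 158 is undetermined.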